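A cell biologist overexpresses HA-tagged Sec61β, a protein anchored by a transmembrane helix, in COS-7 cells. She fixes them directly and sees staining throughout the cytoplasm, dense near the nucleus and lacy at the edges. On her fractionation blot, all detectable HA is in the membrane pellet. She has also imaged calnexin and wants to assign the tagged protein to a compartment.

Start from what a pixel records. Fixation retains both bound and free protein, so intensity is I = M + S + B, where M is membrane signal, S is soluble signal and B is background. An organelle's contrast against its surroundings is therefore roughly M/(S + B).

When S is large, contrast collapses. That is why overexpressed Rab12, tagged at either end, can appear absent from the Golgi. Briefly treating unfixed cells with cold digitonin and washing lowers S. Labs report uneven results with that remedy, so anyone using it should check it against unextracted cells.

Here, however, the protein is membrane-anchored and all detectable HA pellets. S is approximately zero, and contrast is already M/B. Extraction would have no soluble signal to remove and could damage fine tubules.

She should keep direct fixation, estimate B from untransfected cells, and compare HA with calnexin in single optical sections at the thin cell edge. Matching networks support an endoplasmic reticulum assignment, and that organelle's wide reach explains the widespread staining.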